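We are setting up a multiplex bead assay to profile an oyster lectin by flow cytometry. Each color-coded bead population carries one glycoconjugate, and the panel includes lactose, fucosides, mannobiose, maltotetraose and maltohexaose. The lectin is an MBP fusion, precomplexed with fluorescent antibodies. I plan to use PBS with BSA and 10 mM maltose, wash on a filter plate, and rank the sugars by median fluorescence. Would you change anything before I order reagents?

Order maltotriose to replace the maltose. Your maltodextrin beads present many copies of ligands that MBP prefers to maltose, so the tag could push them up your ranking despite maltose at 10,000 times its Kd. Maltotriose competes roughly six times harder.

Use 10 mM while incubating the complexes with beads and 1 mM in every filter wash. These amounts come from slides, so confirm on beads that they reduce a matched MBP-only signal to background. Dark maltodextrin beads will not rule out glucan recognition, as the competitor may also occupy the lectin.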